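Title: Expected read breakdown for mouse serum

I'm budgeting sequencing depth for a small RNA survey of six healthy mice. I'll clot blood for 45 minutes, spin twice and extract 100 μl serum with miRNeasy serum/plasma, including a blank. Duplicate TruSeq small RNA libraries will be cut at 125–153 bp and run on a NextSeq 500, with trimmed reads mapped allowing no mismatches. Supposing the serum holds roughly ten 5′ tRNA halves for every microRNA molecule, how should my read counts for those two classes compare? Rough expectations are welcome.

Clotting can release and cleave RNA, but the assumed tenfold excess already describes the resulting serum. The spins remove cells and debris, and miRNeasy recovers both size classes, so the main opportunities for distortion come later.

The TruSeq ligases select as well as join. They have sequence preferences and require a 5′ phosphate and a 3′ hydroxyl, whereas nuclease cleavage can leave tRNA halves with a cyclic or ordinary 3′ phosphate. Some halves will therefore be missed. Reversing the ranking, however, would require more than a tenfold disadvantage across the class. Mouse serum contains ample ligatable 5′ halves, which commonly dominate conventional libraries without end repair. Kit bias is thus likelier to shift the ratio than reverse it.

The size cut removes adapter dimers but could also exclude longer inserts. TruSeq adds about 118 bp, placing microRNAs near 140 bp and halves of 30–34 nucleotides at about 148–152 bp. Both fall within 125–153 bp. The halves lie close enough to the edge for imprecise sizing to lose some, but about 90% would have to be lost for this alone to bring the classes level.

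The halves should therefore outnumber microRNA reads severalfold or more, with ten to one a reasonable rough planning figure. MicroRNAs would then make up about 9% of the two classes combined, and perhaps only a few percent of raw reads once other RNAs and unmapped reads are counted. Obtaining one million microRNA reads would take roughly 20–30 million raw reads per library.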